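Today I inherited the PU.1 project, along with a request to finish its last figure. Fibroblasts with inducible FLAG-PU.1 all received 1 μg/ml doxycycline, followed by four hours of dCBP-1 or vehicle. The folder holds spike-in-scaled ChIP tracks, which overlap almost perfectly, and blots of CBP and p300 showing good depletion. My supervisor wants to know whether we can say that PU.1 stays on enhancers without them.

I cannot say that yet, because nobody measured PU.1 itself. Four hours without CBP/p300 might have boosted the transgene, letting surplus protein cover for poorer binding, and spike-in scaling would not remove that effect. Evidence for such a boost is confined to one line, so I will quantify nuclear FLAG by immunoblot under our schedule. If it differs, I will titrate doxycycline in the degrader arm to match vehicle and redo the ChIP, rechecking abundance and depletion. Meanwhile, my legend will say only that signal was unchanged at equal doxycycline doses.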